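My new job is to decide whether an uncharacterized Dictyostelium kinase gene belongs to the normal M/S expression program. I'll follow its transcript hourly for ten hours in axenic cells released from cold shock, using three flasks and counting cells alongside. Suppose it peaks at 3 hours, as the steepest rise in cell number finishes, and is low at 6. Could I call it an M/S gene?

I'd be inferring membership from coincidence with something I can see, in cells only lately freed from a block. Preparation comes before performance, so a transcript that peaks as an event finishes may belong to whatever follows. Nor can I assume that the first pass after a block resembles later ones.

Here the jump in counts is what I see, and G2 growth is what follows. Ribosomal protein genes peak at 3 hours too. The usual M/S markers are poorly represented in that first cycle, probably through cold distortion, though that is untested. So my supposed profile would point toward a growth gene, and I could be filing the kinase under the opposite phase.

The informative stretch is the approach to the second division. For an M/S call, I'll require a peak at about 5–7 hours, significantly above the 3-hour value, and a fall by about 8. I'll leave 0–2 hours out of the decision. Because these windows are provisional, I'll measure known M/S and growth markers from unperturbed cells in the same RNA, and see which set the kinase follows.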